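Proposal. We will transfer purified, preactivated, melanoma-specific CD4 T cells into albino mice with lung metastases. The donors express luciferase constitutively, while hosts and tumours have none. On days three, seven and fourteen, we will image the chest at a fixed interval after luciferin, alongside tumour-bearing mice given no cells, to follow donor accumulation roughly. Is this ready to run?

Review. My first question was whether cells named for one trait must still show that trait to be detected. Wherever detection depends on looking typical, unusual members drop out and the total falls short. This happens in flow cytometry of this very model: many lung donors are CD4-negative within a week, and a CD4 gate omits them, along with their greater killing activity.

That error needs a step at which cells in the recipient are accepted or refused according to CD4. This proposal has none. Light comes from an inherited donor label, so a descendant without CD4 contributes just as one with CD4 does. The donors are already being defined by origin, as they would be with a congenic marker. Run the imaging as written, and report chest signal above that of the control mice.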